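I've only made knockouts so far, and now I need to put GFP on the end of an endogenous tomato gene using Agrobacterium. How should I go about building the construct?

I'd build one T-DNA carrying Cas9, a guide, a plant selection marker and a GFP repair donor, with the donor on a bean yellow dwarf virus replicon to raise its copy number.

1. Check that the protein should tolerate a C-terminal tag, and sequence the region in your cultivar.
2. Test two or three guides cutting near the stop codon, ideally within 10 to 20 bp, and keep the best.
3. Make the donor from 500 to 1,000 bp upstream of the stop, a short glycine-serine linker, in-frame GFP with a stop, and a similar length of downstream sequence. Omit the native stop and give GFP no promoter.
4. Disrupt the guide site in the donor, silently if it is coding, to prevent recutting.
5. Transform several hundred cotyledon explants or more, since precise insertions often occur in only a few percent of transformants or fewer.
6. Screen both junctions with one primer outside the arm and one in GFP, then sequence across the insertion. Native expression may be too dim for screening by fluorescence.
7. Confirm inheritance in T1, as T0 plants are often chimeric, and segregate away the T-DNA.

If you skip the replicon, a plain donor may give no insertions. Try a U6 promoter outside the right arm, reading back through the donor, with guide sites flanking the whole module to release it. The benefit depends on placement and is uncertain in tomato, so compare it with left-end forward and plain versions in a transient assay first.

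Temperature-tolerant LbCas12a is a good alternative if the region is AT-rich. If you only need localization, an ordinary native-promoter GFP transgene is much faster, and complementing a knockout with it shows whether the fusion works.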